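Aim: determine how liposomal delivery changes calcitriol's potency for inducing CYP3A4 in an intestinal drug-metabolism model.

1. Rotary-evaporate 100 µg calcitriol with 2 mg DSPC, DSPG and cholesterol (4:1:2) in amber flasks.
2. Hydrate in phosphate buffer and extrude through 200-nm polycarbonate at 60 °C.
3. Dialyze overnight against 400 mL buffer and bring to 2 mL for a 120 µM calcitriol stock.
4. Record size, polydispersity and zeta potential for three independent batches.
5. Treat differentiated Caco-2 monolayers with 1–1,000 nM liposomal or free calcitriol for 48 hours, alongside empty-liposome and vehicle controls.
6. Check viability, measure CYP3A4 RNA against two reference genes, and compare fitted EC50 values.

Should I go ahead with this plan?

Your stock concentration is worth recalculating. At about 417 g/mol, 100 µg of calcitriol is 240 nmol, which gives 120 µM in 2 mL only if all of it survives preparation. Yet dialysis is there to remove whatever the liposomes do not retain.

You have roughly 3 µmol of lipid, so the loading is roughly one calcitriol per twelve lipids, a substantial amount for a tightly packed DSPC bilayer already containing cholesterol. Excluded drug can remain on the flask or be caught as crystals on the extrusion membrane. Calcitriol's lipophilicity favours retention, but its three hydroxyl groups let it leave membranes much more readily than cholesterol does. Even the entire input would reach only 0.25 µg/mL in the bath, so poor water solubility is no guarantee against overnight loss, and the tubing can adsorb more. Amber glass limits photolysis, but it does not prevent some reversible conversion to pre-calcitriol at 60 °C.

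Size, polydispersity and zeta potential would reveal none of this, and three batches could lose similar fractions. If only a quarter remained, for example, an equally potent formulation would appear fourfold weaker than free calcitriol, which bypasses these steps.

The cell work concerns me less. Empty liposomes and viability measurements address lipid effects, and differentiated Caco-2 cells are a suitable model for this induction. Drug release into the medium and breakdown by induced CYP24A1 may differ between treatments, but those differences are part of the delivery effect you want to measure.

I would go ahead with one change: measure intact calcitriol in each finished batch shortly before dosing, by dissolving an aliquot in alcohol and running HPLC against the free calcitriol stock, then base the doses on that value. I cannot predict the size of the loss, but I am confident that without this measurement you risk mistaking incomplete recovery for altered potency.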